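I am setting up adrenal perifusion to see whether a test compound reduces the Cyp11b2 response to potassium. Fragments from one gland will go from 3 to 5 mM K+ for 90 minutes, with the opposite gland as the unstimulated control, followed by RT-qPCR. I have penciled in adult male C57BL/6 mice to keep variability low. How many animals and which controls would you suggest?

The sex of the animals matters more than their number. Males spare you the estrous cycle, but their isolated fragments are unlikely to show any induction under these conditions. Use females, in which expression rises about twofold.

1. Budget about six eight-week-old females each for vehicle, compound and 10 nM tacrolimus, which should eliminate the rise.
2. Provide chow with under 0.02% potassium overnight. Whether this is required remains unknown.
3. Trim and quarter the glands, then perifuse with carbogen-gassed medium at 37°C and 0.15 mL/min.
4. Allow 30 minutes at 3 mM K+, 60 minutes with treatment, and then your 90-minute challenge with treatment continuing.
5. Calculate ΔΔCt as stimulated minus control, using reference-normalized Ct values, and compare it between groups. Fold change is 2^(−ΔΔCt).

Run vehicle first and look for ΔΔCt near −1. With its standard deviation s, you need roughly 16s²/d² mice per group to detect d cycles with 80% power. Males have been little studied and might respond to a stronger stimulus, but establish that beside female controls before relying on them.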